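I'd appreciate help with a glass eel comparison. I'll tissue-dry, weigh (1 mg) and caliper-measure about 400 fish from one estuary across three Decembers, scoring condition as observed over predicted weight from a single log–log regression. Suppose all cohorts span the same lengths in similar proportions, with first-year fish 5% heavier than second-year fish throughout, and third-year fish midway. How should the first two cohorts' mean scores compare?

The score divides each weight by a prediction that depends only on length, so two fish of equal length share a denominator. A pooled regression could mislead if the cohorts had different slopes and occupied different length ranges. Here, a constant 5% difference means parallel lines on log–log axes, and matching length distributions prevent the cohort differences from tilting the pooled slope. That concern therefore falls away.

The handling deserves a look because the fish are so small. At roughly 300 mg per glass eel, 5% is about 15 mg, well above the balance's resolution. Tissue removes surface water but also takes mucus, while waiting in air or on the pan allows evaporation, and holding water of a different salinity can shift body water. These effects might plausibly amount to a few milligrams per fish. To explain the gap, they would have to differ by about 15 mg consistently between years and scale with body size, which is unlikely under the same brief routine.

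Calipers can also press or straighten a soft body. Since weight scales roughly with length cubed, mimicking a 5% difference would require a systematic length bias of about 1.6%, or around 1 mm on a 70 mm fish. Individual readings may err that much, but nothing described suggests such a shift across a whole cohort.

The first cohort's mean score should therefore be about 1.05 times the second's. With similar cohort sizes, the pooled line will lie near the third cohort, giving means of roughly 1.025 for the first year, 0.975 for the second and 1.00 for the third. Unequal numbers or back-transformation from logs would shift these values together without changing their ratio. The first-year fish will correctly score about 5% higher in condition, meaning heavier for their length.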